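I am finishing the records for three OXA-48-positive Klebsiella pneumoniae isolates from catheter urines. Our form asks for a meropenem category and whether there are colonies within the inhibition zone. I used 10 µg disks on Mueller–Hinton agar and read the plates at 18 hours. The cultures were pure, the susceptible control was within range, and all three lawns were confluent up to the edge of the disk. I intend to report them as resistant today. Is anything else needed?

Go ahead and report all three as meropenem resistant today.

An overnight reading can mislead when an OXA-48-like producer has a clear zone and you want to know whether a small subpopulation survives inside it. Those cells may need about 40 hours to form visible colonies, so such a zone stays undetermined until it has been read again. Your lawns, however, reach the disk. The bulk of each population is already growing at the highest drug concentration on the plate, and there is no clear area in which late colonies could emerge. Another day of incubation would not change the answer.

Enter each diameter as 6 mm, the width of the disk, with the 18-hour reading time. That is the proper time for assigning a category, and your purity checks and control support the result. In the box for inner colonies, write "not applicable, no zone". Record the OXA-48 finding separately, complete the rest of the susceptibility panel and notify infection control according to your usual procedure.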